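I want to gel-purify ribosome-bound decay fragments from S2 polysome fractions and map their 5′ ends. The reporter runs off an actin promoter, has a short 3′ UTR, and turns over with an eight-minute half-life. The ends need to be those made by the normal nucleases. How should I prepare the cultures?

Best answer: You are trying to purify an intermediate while its precursor is still being manufactured. As long as production keeps pace with loss, anything short-lived downstream stays a trace component. Your fractions would contain mostly intact reporter, and you might have no discernible fragment band to guide the cut. Growing more cells would leave that ratio unchanged.

Halt transcription for roughly one half-life, then lock the ribosomes in place. Messages already present move into decay unreplaced, with the nucleases untouched. Add actinomycin D to 5 µg/mL twenty minutes before harvest, then emetine to 100 µg/mL ten minutes before harvest, leaving both in. Lyse in hypotonic buffer with 0.2% Triton X-100 and run a 15–40% gradient.

These timings rest mainly on one reporter, so first compare them by Northern blot with a shorter gap and with emetine alone. Scale up the treatment giving the largest share of fragments with enough material to recover.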